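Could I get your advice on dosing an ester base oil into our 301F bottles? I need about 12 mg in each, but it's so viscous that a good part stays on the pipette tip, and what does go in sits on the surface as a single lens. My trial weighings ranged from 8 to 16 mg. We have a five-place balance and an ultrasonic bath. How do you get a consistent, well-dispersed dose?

Weigh the oil onto a small piece of glass fibre filter and put the whole thing in the bottle. Nothing is lost in transfer, and the oil spreads through the fibres instead of forming a lens. You don't need exactly 12 mg, provided you know each bottle's dose.

1. Cut pieces about 2 cm across from binder-free filter. Fire them at 450 °C for a couple of hours to remove organics, and cool them in a desiccator.
2. Tare a piece on foil, then dab on oil with a fine wire or needle until you have 11 to 13 mg. Warming the oil to about 40 °C helps it flow.
3. Let it soak in, record the settled weight, and transfer the filter with forceps. Reweigh the foil and subtract anything left behind.
4. Add mineral medium and, if oil still collects at the surface, sonicate for five to ten minutes. Do this before inoculating, as ultrasound can damage the organisms.
5. Bring the bottles to test temperature, inoculate, and stir steadily without splashing oil above the waterline.
6. Put clean filters in the blanks, treat them identically, and calculate each bottle's theoretical oxygen demand from its own dose.

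If the filter holds the oil too tightly or your replicates remain scattered, try silica gel for more surface area. Dissolve 120 mg of oil in a little volatile solvent, mix with 1.88 g of silica, evaporate thoroughly, and weigh 200 mg per bottle.

For many bottles, it is quicker to make a 12 mg/mL solution in hexane, dispense 1 mL into each with a glass syringe, and roll them to leave a thin film while evaporating. Either solvent route needs identically treated blanks, because just 1 mg of residual hexane represents about a tenth of your oil's oxygen demand.

Try the method in a bottle of plain medium overnight first. A slight sheen is fine, but a returning lens means you need more carrier.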